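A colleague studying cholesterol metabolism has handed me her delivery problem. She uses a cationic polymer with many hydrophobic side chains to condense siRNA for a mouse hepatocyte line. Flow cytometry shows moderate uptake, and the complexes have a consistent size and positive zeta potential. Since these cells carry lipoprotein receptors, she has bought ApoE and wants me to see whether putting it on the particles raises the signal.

The customary route is to lay down polysorbate 80 before ApoE, but that solid-particle technique can shut off polyplex uptake. I could get a heavier protein band and reassuring size and charge from something that delivers almost nothing.

I'll therefore use ApoE on its own. Keeping her N/P ratio, I'll give polymer and siRNA 30 minutes in 10 mM HEPES, pH 7.2, then an hour at room temperature with 12.5 µg/mL ApoE, varying that amount later. The cells get 50 pmol labelled duplex per well in 24-well format, for 24 hours without serum. Naked duplex and equally diluted uncoated complexes go on the same plate. Her greasy polymer will stick to membranes, so I must quench with trypan blue before reading fluorescence.

That hydrophobicity should also help retain ApoE, making a worthwhile gain likelier than with PEI. I'm extrapolating from sparse evidence in another cell type, however, so I'll verify both uptake and silencing in her hepatocytes before she switches.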